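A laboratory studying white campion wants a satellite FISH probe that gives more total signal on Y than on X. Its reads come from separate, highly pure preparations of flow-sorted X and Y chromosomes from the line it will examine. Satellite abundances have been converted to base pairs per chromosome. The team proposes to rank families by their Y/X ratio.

Reads sample whatever DNA enters the library. Whole plants contribute an autosomal amount A, giving

male/female = (A_male + X + Y) / (A_female + 2X).

Large A masks enrichment, and variable A imitates it, which would justify testing unbiased families too. Here sorting removed the autosomes and separated the pair, so the libraries estimate X and Y directly:

R = Y / X.

Total signal roughly follows target amount, and the team is not seeking positional differences. The proposed ranking therefore holds. Choose high-ratio or Y-only families abundant enough to see, and confirm them by hybridization.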